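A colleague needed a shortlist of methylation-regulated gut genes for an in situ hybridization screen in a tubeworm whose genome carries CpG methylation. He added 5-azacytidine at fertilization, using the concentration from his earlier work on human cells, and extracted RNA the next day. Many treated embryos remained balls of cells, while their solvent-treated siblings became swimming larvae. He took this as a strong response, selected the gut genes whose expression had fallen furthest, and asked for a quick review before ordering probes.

The probe order should wait. Embryos that never gastrulate will be short of gut transcripts whatever stopped them, and nothing here shows that methylation fell. In the annelid Owenia, this drug derails development without detectably demethylating. Cytidine analogs behave inconsistently even among annelids, so he needs his own comparison.

He should run zebularine (10, 25, 50 and 100 µM) and GSK-3484862 (about 5 µM) beside his current drug and matched solvent controls. GSK-3484862 works cleanly in Nematostella but is unproven in annelids. In three or more independent crosses, he should score development and measure the methylated fraction of CpG calls by shallow enzymatic methyl sequencing with conversion controls.

The right treatment is the lowest dose that repeatably demethylates while allowing gastrulation and a recognizable body plan. A loss of a few percent in undersized larvae is acceptable. The mean paired loss d and its standard deviation s then set the repeat at roughly 8(s/d)² + 2 crosses.

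After reconfirming global loss, he can shortlist responding genes that were methylated in controls, pending genetic confirmation.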